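A lead acetate strip above a bacterial culture darkens with hydrogen sulfide. Add aminooxyacetate to inhibit sulfide production, and it can turn darker still, probably because sulfide-consuming enzymes share the cofactor that the drug attacks.

Similarly, fluorescent spots that build up under a digestion blocker are taken to measure autophagy, or cellular self-digestion. With long treatments, counts shift even in cells lacking autophagy, possibly through unrelated disturbances. Both assays can mix an inhibitor's intended action with another.

**Exercise.**

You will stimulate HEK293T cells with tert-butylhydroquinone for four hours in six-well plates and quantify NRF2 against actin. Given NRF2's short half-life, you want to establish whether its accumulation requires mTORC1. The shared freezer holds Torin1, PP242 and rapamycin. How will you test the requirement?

**Solution.** A requirement inferred from chemical blockade is only as sound as the blocker's selectivity, because a readout adds up every process affected. NRF2 bands replace the strip or spots, and a side effect that weakens them would create a false requirement for mTORC1.

PP242 can do just that in HEK293T, preventing accumulation where Torin1, rapamycin and starvation fail to, probably via another target. Half-life therefore settles nothing. Evidence across labs is inconsistent, so check with ten conditions: vehicle and those four treatments, each with and without activator. Start at 250 nM Torin1 and 20–100 nM rapamycin, titrating PP242 to match Torin1's reduction of phospho-S6K and phospho-4E-BP1. Compare each induction directly with vehicle, and propose no mTOR mechanism unless Torin1 reproduces the block.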